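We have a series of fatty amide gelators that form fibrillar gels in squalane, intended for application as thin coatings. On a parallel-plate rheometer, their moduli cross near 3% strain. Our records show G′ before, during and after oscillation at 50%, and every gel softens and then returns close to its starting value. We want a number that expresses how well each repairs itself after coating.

The 50% amplitude moves the plate's rim only half a gap height. Since strain is displacement divided by thickness, dragging the surface of a 0.2 mm coating just 1 mm already imposes 500%.

Now consider what produces the signal. Recovered G′ reflects surviving structure plus whatever rebuilds. Flow requires only that enough connections release, so G″ can overtake G′ with many fibres probably intact. Mild tests can therefore reward survival, even in gels that barely recover from severe breakage.

It follows that amplitude must be varied. Measure the initial modulus, G′₀, within the linear range, then climb from 100% to 700% in increments of 100%, alternating 3 minutes of shear with 30 minutes of linear probing.

Losses compound, so the reference must stay fixed: recovery = 100 × recovered G′ / G′₀.

Each stage also inherits earlier damage. To isolate amplitude, run unused samples at 100% and 700% on one schedule, and rank mainly by the latter. That endpoint is thinly supported, so inspect your whole curve, and verify any collapse at another gap to check for slip.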